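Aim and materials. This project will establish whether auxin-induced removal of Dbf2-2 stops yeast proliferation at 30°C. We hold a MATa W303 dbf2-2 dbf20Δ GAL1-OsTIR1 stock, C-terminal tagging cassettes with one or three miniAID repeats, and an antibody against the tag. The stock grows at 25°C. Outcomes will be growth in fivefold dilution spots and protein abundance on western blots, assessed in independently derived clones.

Construction. The stock will first receive CDC14-TAB6-1, confirmed by sequencing. Direct tagging is excluded because either repeat number is lethal in this background without induction. The dominant allele partly relieves the need for Dbf2 by loosening Cdc14 anchoring, allowing tagged cells to live. We will then integrate 3×miniAID-kanMX on YPD with G418 at 25°C.

Eligibility. Clones must have correct junctions, the bypass and the original dbf2-2 mutations. We will record whether wild-type CDC14 remains. Any colony obtained without the bypass will be treated as possibly mistargeted or suppressed.

Primary comparison. Clones and their untagged bypass parent will be spotted at 30°C on YPD and on 2% raffinose, 1% galactose plates with or without 0.25 mM indoleacetic acid. Success means that only tagged clones fail, and only on galactose plus auxin.

Interpretation. Depletion will be judged from a western time course, since absent growth does not prove absent protein. Budding, DNA content and lysis will be scored without presuming a uniform arrest. Adding heat to degradation would require a separate pilot.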